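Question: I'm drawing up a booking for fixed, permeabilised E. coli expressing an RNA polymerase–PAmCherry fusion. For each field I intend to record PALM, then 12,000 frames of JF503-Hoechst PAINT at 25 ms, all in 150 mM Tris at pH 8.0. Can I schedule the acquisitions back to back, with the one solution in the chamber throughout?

Best answer: A bare-bones medium is worth querying, because a solution can affect a label's brightness even when it isn't needed for blinking, probably through the label's local environment. Hoechst PAINT probes are brighter in Tris with cysteamine than in PBS, with similar binding times, so for DNA alone I'd include the thiol.

That advice holds only if every label in the chamber tolerates the mixture. You have PAmCherry, which reducing buffers can impair. Thiol-free 150 mM Tris at pH 8.0 is the recommended choice for this pairing, and JF503-Hoechst still works in it.

So yes, run them consecutively in your buffer, with no exchange. Allow five minutes per field for PAINT, plus the PALM acquisition and time to find and focus the cells.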